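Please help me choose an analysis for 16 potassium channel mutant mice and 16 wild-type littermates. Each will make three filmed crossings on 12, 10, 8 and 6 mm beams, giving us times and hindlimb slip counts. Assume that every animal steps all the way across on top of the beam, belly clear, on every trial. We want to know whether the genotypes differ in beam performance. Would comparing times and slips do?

Yes, that comparison suits your case. Timing becomes misleading when some mice stop walking and crawl across at a similar pace, as happens in at least one mildly impaired line. Results on this vary between labs, so it is worth noticing posture in your own videos as you count slips.

Under your assumption, though, every mouse walks every trial, even on the demanding 6 mm beam. No crawls are mixed into the times, and no failed attempts drop out of the averages. You are comparing the same kind of movement in both groups, and a walking score would be identical for all of them.

Measure time and hindlimb slips over the same central stretch of each beam, with the scorer blind to genotype. Average the three trials for each mouse at each diameter, so that the animal is your unit of analysis. Then compare genotypes, allowing for the repeated measurements across the four beams. Go ahead with times and slips as your main outcomes.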